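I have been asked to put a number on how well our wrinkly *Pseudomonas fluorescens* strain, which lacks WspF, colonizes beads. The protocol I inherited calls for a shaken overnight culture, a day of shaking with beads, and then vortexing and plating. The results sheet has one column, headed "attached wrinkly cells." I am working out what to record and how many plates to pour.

Ordinarily I would count every colony and credit it to the strain I started with, but that assumes the phenotype survives two days of growth. Overproducing matrix is expensive, and smooth derivatives, likely suppressors, can gain ground even in the overnight. They turn up on beads too. I should plan for roughly a fifth to two-fifths of colonies being smooth, although that estimate rests on little evidence and my strain may differ.

I therefore need plates for the inocula as well as the harvests. I will start three cultures from separate wrinkly colonies, disperse the clumps, and tally both colony types at both stages, with an equally old ancestor plate for comparison.

The sheet needs columns for total count, wrinkly count, and smooth / (smooth + wrinkly). Wrinkly colony-forming units per bead will be wrinkly colonies × dilution factor × recovery volume / plated volume. Comparing the starting and final fractions will tell me whether smooth cells built up before or after the beads went in.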